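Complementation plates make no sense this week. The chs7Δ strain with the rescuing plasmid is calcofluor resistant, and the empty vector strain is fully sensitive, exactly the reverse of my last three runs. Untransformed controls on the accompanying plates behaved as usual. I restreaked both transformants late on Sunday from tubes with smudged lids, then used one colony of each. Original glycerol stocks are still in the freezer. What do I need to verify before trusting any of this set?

Most likely the two transformants were swapped on Sunday. Loss of Chs7 gives calcofluor resistance and rescue restores sensitivity, so a clean reversal with normal controls fits exchanged tubes. Plasmid loss could explain the failed rescue, but would not make the empty vector strain sensitive.

The quickest check is colony PCR on the exact streaks you used, with one primer in the vector and one in CHS7. Include both purified plasmids as controls, and ideally a backbone reaction to show that each prep amplifies. If only the supposed empty vector strain has the insert, you have your swap. If the plasmids match their labels, check the chs7 deletion by junction PCR, since a wild-type host would also be sensitive. Correct genotypes would point to a mix-up during spotting.

Meanwhile, streak both glycerol stocks onto selective medium and discard the smudged tubes once the PCR is done. Spot three colonies of each beside Sunday's streaks, with wild type and chs7Δ on the same plate wherever the medium allows. If the stocks also come out reversed, retransform with verified plasmids.

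Leave this set out of your data even if the swap is confirmed, and use the repeat. Your three earlier runs gave the expected result, and nothing here undermines them.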